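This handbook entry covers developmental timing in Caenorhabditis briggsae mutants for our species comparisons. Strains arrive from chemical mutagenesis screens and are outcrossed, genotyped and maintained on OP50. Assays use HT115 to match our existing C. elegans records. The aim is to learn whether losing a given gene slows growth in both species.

1. Obtain an independent allele, ideally a CRISPR deletion in our wild type. Genotyping misses background mutations, which can be nearly silent on OP50 yet severe on HT115 without RNAi. The copper-importer mutation in C. elegans RB2355 behaves this way.
2. Establish several homozygous outcrossed lines, because linked mutations often survive repeated crossing.
3. Plate bleached eggs from every line, the independent allele and wild type on pure HT115 and separately on OP50. Transferred worms carry bacteria, and as little as 1% OP50 can hide a defect.
4. Record time to mid-L4 in three replicates of over 50 animals. Allow at least five days so that slow animals are counted.
5. Accept lines that retain the allele and match the independent one. Extra delay suggests a background cause, even when all outcrossed lines show it.
6. Attribute a delay to the gene when independent alleles share it and that gene rescues it. The evidence for this precaution comes from one C. elegans stock, so these plates are your check on whether it applies to C. briggsae.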